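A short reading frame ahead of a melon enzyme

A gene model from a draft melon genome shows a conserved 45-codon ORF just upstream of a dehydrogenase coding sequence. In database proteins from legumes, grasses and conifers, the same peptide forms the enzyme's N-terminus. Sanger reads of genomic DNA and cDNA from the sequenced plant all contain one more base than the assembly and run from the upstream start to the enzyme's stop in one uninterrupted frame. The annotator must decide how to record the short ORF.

Record it as the beginning of the enzyme. Correct the missing base, extend the coding sequence to the upstream start, and align the revised protein with its homologs to confirm that it is continuous across the junction. Then remove the upstream ORF annotation and attach the reads as evidence.

Fusions in distant species do not always justify this decision. When a gene really produces a transcript with a separate upstream ORF, other splice variants may join it to the main protein. Even a true regulator can appear fused in roughly a quarter of homologous transcripts. In that situation, one calculates the fused fraction and compares it with those of known regulators before discarding anything.

The melon reads remove the premise for that calculation. Both the plant's DNA and its RNA carry a single continuous frame, and the apparent stop came from a frameshift in the assembly. With no separate ORF to evaluate, neither a calibrated cutoff nor a reporter assay is needed. The straightforward reading of the homologs is correct.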